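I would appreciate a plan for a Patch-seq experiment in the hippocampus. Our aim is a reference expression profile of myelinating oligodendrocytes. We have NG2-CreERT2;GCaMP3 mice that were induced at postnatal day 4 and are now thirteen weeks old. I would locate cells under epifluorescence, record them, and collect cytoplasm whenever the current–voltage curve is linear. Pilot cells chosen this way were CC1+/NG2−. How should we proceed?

Oligodendrocytes in this line lose native GCaMP3 fluorescence as they mature, so the visible ones tend to be at earlier stages. Your pilot cells are most likely premyelinating, since CC1 and a linear curve both precede sheath formation. Even at thirteen weeks, you could end up publishing a differentiation profile as your myelinating reference.

Before sequencing, fill another set with biocytin and stain for myelin basic protein (MBP). Permeabilize with 1% Triton and leave the primary antibody on for four nights. Look for continuity between fills and MBP+ sheaths in confocal planes roughly 0.3 µm apart, and disregard negatives wherever the surrounding myelin failed to stain.

This bias is only loosely characterized and may differ in hippocampus. Compare your fills with anti-GFP-amplified sections to see whether a myelinating population is escaping you.

If it is, switch to a reporter that you have confirmed is bright in sheath-bearing cells, and verify sheaths with a pipette dye before harvesting. Label any samples collected under the original plan as fluorescence-selected, putatively premyelinating oligodendrocytes.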